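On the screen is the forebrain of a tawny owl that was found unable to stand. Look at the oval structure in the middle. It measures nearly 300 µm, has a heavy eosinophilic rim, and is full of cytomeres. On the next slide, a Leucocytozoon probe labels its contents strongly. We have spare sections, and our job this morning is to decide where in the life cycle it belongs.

You get this picture from one megalomeront, but you also get it when ordinary meronts crowd a blood vessel. The probe labels both. So ask what that rim is made of. Stain the neighboring section for smooth muscle actin, then look for lining cells, side branches and red cells inside an unbroken wall. No clue suffices alone. If actin and anatomy agree, call it an intravascular meront cluster. If you find one host cell with a hugely enlarged nucleus, say megalomeront. Failing both, say undetermined. The evidence behind this is slim, so follow your structure through deeper cuts.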